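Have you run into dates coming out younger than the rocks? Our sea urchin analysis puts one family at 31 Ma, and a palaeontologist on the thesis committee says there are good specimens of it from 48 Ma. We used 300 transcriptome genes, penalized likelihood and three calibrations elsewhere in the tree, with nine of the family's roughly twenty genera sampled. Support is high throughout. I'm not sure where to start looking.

This is a common conflict, and I'd first check whether you are comparing the same node. Your 31 Ma dates the common ancestor of the nine sampled genera. The fossils could belong to the family's stem, or to an early branch among the unsampled genera, and in either case both ages could be right.

The quickest test is to read off the stem age, where the family splits from its sister group. If that exceeds 48 Ma, there may be no conflict. Ask your palaeontologist which specimens they mean, how securely they are dated, and whether derived characters place them inside the group spanned by your nine genera. If they fall outside it, report 31 Ma as the crown age of the sampled genera. Adding missing early branches, even with a few GenBank markers, would get you closer to the true family crown.

If the fossils belong inside your sampled crown, or even the stem is too young, the dating needs attention. Check the three calibrations first, since fossil minima treated as fixed ages, tight maxima, or fossils assigned to overly deep nodes all pull dates younger. Correct any such problems and drop each calibration in turn, keeping a root constraint. Next, look for unusually short branches in this family on the undated tree, because smoothing can mistake slow evolution for youth. Repeat cross-validation and try smoothing values ten and a hundred times lower. High support only speaks to the topology, so more genes are unlikely to help.

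If the gap remains, redate with a second alignment (make one codon-aware) and looser and stricter thresholds for genes per sample, changing one thing at a time, and report the spread. Processing can alter relative branch lengths on the same topology, so the age may move either way, especially if no calibrations closely bracket the family.

If the specimens hold up, add 48 Ma as a minimum on the node they justify, using the youngest bound of the deposit's age. Keep the run without it, since agreement after calibration is no longer an independent test. Should the ages remain sensitive, run MCMCTree on 50 to 100 clocklike genes under both independent and autocorrelated rates, and show the committee those intervals alongside the fossil range.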